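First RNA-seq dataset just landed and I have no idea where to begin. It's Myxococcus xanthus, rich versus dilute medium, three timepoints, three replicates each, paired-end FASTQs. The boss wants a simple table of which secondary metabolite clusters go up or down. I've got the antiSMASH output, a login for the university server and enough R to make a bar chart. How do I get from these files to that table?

Count reads per gene, compare media with DESeq2, then summarise by cluster.

Ask your server administrator about running nf-core/rnaseq with bacterial settings. Otherwise, use fastp for trimming, Bowtie2 for alignment and featureCounts in paired-end mode, confirming strandedness with your sequencing facility. Use the same genome and annotation you gave antiSMASH so that locus tags match.

In R, follow the DESeq2 vignette, giving your 18 samples six group labels, one per medium and timepoint. Check that replicates group together on a PCA plot, then compare dilute with rich at each timepoint, using all genes.

Make one row per cluster, showing the median log2 fold change of its core biosynthetic genes at each timepoint, since antiSMASH regions include unrelated neighbours. Call it up or down when that median passes ±1 and most core genes have adjusted p below 0.05. Check each call against a heatmap of per-gene fold changes, including tailoring and transport genes, since a median can hide opposing responses even within one operon. Where genes clearly disagree, write "mixed" and list which rise and fall.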